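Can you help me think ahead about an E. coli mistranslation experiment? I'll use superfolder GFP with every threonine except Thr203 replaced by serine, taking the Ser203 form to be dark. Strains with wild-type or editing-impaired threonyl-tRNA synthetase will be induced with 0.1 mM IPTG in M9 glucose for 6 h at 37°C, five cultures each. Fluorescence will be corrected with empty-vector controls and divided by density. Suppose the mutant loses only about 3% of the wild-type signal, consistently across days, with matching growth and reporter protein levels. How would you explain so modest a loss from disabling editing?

Let's start with what editing actually does. The synthetase first selects its amino acid at a zinc-containing active site, which already favours threonine over serine by roughly a thousandfold. Editing clears the serine that slips through. If we impair it, we still keep that first filter, so errors should be somewhere from tenths of a percent to a few percent, depending on the amino acid pools. Our reporter samples just one codon, so those errors don't compound.

Could we be missing errors that still glow? Alanine at 203 might do that, but it would need to be inserted at percent levels, specifically in the mutant, to change our reading. The zinc site relies on a side-chain hydroxyl that alanine lacks, and E. coli threonine tRNAs are poor substrates for alanyl-tRNA synthetase. We can set that aside.

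We also rely on Ser203 being dark. If it kept a tenth of the brightness, our 3% would become only 3.3%, and it would need half the brightness to double the estimate. Position 203 tolerates substitutions in ordinary GFP, so it is worth measuring an encoded Ser203 version in this heavily substituted background, but a little residual glow would not alter the explanation.

With growth and reporter levels matched, we should read the loss as roughly 3% extra serine incorporation at that codon. The synthetase still picks threonine about 97 times in 100. That is a substantial defect against normal error rates of roughly 0.01 to 0.1%, and a plausible size for impaired editing.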